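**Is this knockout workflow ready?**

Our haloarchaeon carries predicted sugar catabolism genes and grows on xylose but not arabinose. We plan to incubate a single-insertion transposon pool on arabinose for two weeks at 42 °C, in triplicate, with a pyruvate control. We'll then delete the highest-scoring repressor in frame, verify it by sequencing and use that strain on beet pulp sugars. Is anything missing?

**Best answer**

The plan stakes everything on the winner of a race that most entrants can't run. A crawl can win such a race handsomely, and entrants with one mutation apiece never reveal combinations. Your knockout might barely grow on arabinose, with a useful partner left far down the table. One bacterial repressor pair behaves like this, probably by controlling different steps. Whether archaea do is open.

Add a xylose screen. From regulators with arabinose fitness above 1 and t-scores above 4, pick a partner that scores well on xylose but not pyruvate and borders a plausible catabolic operon. Make both singles and the double at once, since even a partner that does nothing alone may be needed. Compare replicated growth with the parent on each sugar, keep the simplest strain that performs best, and measure each sugar's depletion in your feedstock.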